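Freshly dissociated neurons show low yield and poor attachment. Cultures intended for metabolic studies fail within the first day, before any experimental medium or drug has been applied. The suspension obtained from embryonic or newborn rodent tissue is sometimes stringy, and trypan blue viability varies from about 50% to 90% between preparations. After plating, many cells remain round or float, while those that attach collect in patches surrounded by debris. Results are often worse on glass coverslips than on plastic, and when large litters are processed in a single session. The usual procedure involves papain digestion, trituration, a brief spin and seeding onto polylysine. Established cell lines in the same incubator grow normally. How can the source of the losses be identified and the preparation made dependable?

The likeliest cause is damage during dissociation, compounded by poor coating on glass. Stringiness is DNA from ruptured cells, and worse results with large litters suggest the tissue waits too long.

To separate these, plate one small, fast preparation on both coated plastic and glass, alongside the last tissue dissected. Check viability before and after spinning, and attachment at two hours. Low viability implicates handling, while healthy cells failing only on glass implicate coating.

Keep tissue in ice-cold Hibernate and process batches within 30 minutes. Digest with fresh, cysteine-activated papain, about 20 U/mL for 15 to 20 minutes at 37°C, with DNase I at 100 U/mL. Rinse with ovomucoid inhibitor, then triturate about ten times with a fire-polished pipette, avoiding bubbles. Let chunks settle and triturate only those again. Spin at 200 g for five minutes, through 4% BSA if debris is heavy. Aim for over 85% viability.

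Acid-wash coverslips, rinse thoroughly and coat overnight with 0.1 mg/mL poly-D-lysine in borate buffer, pH 8.5. Wash three times with water, since free polylysine is toxic. Seed 50,000 to 100,000 live cells/cm² in equilibrated Neurobasal with B27 and GlutaMAX.

If attachment remains poor, add laminin or 5% serum for the first four hours. If both surfaces fail, replace the papain and B27 lots, and test commercial neurons to check your plating conditions.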